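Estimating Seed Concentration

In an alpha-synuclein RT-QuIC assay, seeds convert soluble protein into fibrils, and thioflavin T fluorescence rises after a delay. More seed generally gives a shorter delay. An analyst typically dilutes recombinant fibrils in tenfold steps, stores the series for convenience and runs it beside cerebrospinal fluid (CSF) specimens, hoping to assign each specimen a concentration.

Whether such a calibration holds depends jointly on diluent and freezing history. Snap-freezing and thawing water dilutions can shorten lags markedly, particularly at low concentrations, with five cycles exceeding one. Unknowns then read too low. Seeds in CSF appear unaffected. Because the evidence is limited, compare zero, one and five cycles locally.

Prepare standards fresh from single-use concentrated aliquots, using seed-negative CSF. This fluid accelerates seeding in some laboratories and inhibits it in others, so add one dose to several donors' CSF and to water to measure direction and spread. Regard quantities across donors as approximate.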